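Researchers who want to watch stalled proteins aggregate in yeast must first save them from destruction, often by removing the lysines that receive disposal tags. But GFP without lysines accumulates poorly, possibly because it misfolds. The edit meant to reveal aggregates may thereby help to hide them.

Those studying the yeast complex that recognises replication origins meet a related problem. Their standard mutation for blocking ATP hydrolysis also impairs DNA binding in stringent assays, making hydrolysis seem more necessary than it is. The errors run in different directions, but each seems to arise because the altered residues support something else.

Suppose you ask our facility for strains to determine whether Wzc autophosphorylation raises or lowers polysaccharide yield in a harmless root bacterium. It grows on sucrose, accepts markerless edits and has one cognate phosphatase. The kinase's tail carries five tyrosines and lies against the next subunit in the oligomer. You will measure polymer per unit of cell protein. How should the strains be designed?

The obvious targets, the tyrosines, correspond to those lysines and that hydrolysis residue, because they probably support a second function. An unmodified tail can bind its neighbour through a tyrosine hydroxyl. What is peculiar here is that phosphate and phenylalanine can both abolish the contact. A phenylalanine mutant may therefore resemble the phosphorylated protein and give you the opposite of the true answer.

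We recommend leaving the tail as it is and ordering three strains. The first has alanine in place of the catalytic Walker A lysine, since a gene deletion could remove a protein needed for export. The second lacks the phosphatase. The third carries both changes and should match the first.

Blot for kinase abundance, and verify inactivation by comparing phosphotyrosine in the second and third strains, because active phosphatase can erase even the parent's signal. Then quantify polymer against the parent. A rise in the first strain with a fall in the second indicates inhibition, and the opposite indicates stimulation.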